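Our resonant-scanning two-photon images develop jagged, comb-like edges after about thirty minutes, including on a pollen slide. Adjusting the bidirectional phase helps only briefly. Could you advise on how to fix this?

The likeliest cause is thermal drift of the resonant scanner. As it warms, its frequency and phase shift, so forward and return lines stop aligning and any fixed correction soon goes stale. Seeing it on pollen rules out the preparation.

First, run the scanner for 45 to 60 minutes at your imaging zoom with the shutter closed, then set the phase. Keep it running between acquisitions, since many systems stop the mirror when idle and let it cool. Recheck the phase after changing zoom, and enable automatic correction if available.

To separate the causes, image pollen from a cold start and note the best phase every five minutes, along with the scanner frequency if it is reported:

- A smooth drift that levels off is ordinary warm-up, and the plateau tells you how long to wait.
- Drift that continues or cycles suggests an overheating driver or changing room temperature. Check the controller's fans and vents, move it away from hot equipment, and shield the scan head from air conditioning.
- Sudden jumps, or raggedness that no phase setting removes, suggest a poor sync signal. Reseat or replace that cable, route it away from power and Pockels cell leads, and check for clean, regular edges on an oscilloscope.
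- Fluctuating image width or a changing scanner sound at fixed zoom points to the scanner or driver itself. Send the vendor your log and example images, as you should if the other fixes fail.

Existing data are usually recoverable if the drift is slow. Estimate the offset between odd and even lines in blocks of a few hundred frames and correct it before motion registration. Suite2p has a bidirectional correction, but a single offset for the whole recording won't follow the drift.

If you need clean data before it's fixed, scan unidirectionally or keep only the forward lines, at the cost of half the line rate.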